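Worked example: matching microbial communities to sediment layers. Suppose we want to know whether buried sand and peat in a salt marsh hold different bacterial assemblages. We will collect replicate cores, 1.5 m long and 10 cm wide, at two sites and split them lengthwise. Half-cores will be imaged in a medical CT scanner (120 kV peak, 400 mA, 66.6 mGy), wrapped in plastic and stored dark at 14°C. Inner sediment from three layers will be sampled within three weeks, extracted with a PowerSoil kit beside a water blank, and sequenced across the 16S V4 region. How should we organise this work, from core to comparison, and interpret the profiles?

My first thought is whether scanning could alter the bacteria before I sample them. X-rays damage DNA, but substantial killing generally takes tens to thousands of grays. At 0.067 Gy, damage to a short V4 target will be negligible, so I can use the scanned halves.

Storage deserves more attention, because splitting admits oxygen and bacteria remain active at 14°C. To erase or invent a sand–peat difference, however, growth would have to reshape the core interior. Oxygen typically penetrates only millimetres into wet, organic sediment, and buried communities generally turn over slowly. Drained sand is more vulnerable, so I would keep the halves tightly wrapped and sample early. Some taxa may shift, but the broad contrast should survive.

I would use the scans to locate dense sand and lighter peat, recording depths and avoiding cracks, roots and boundaries. I would sample all layers of a core together, paring away the cut face with sterile tools, taking material well clear of the liner and freezing it immediately. After extracting in mixed batches, I would check the blank particularly against low-yield sands, then call sequence variants and compare Bray–Curtis distances by ordination and PERMANOVA, permuting within cores and accounting for site and depth. I expect sand and peat to differ. A contrast repeated at both sites would support layer-associated assemblages, read as relative DNA abundances that include dormant and dead cells, with sediment type separable from burial depth only where the stratigraphy allows.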